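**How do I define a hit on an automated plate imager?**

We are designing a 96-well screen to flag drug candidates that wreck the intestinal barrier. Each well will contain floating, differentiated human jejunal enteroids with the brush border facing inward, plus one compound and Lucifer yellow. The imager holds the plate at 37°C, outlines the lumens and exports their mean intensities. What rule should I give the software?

The usual first attempt is a threshold that flags bright lumens. That would flag healthy wells, because intact enteroids like yours accumulate Lucifer yellow.

Run a pilot plate that measures whether they keep it. Load with 100 µM for 30 minutes at 37°C and wash three times with dye-free medium containing calcium. Have the software record the bright fraction, then follow those lumens against local background at 30, 60 and 90 minutes after dye addition. Compare untreated wells with loaded wells given 2 mM EDTA for 30 minutes.

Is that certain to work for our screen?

No. The evidence is limited and labs disagree, which is why you need the pilot. Retention catches gross disruption but may miss mild toxicity, and bleaching can also cause fading. It covers only bright lumens, so if many are dark, image separate wells in dye before and after EDTA.

If controls fill only after EDTA, flag dye entry. If they load and stay bright until EDTA drains them, define a hit as loss of retained dye relative to vehicle.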